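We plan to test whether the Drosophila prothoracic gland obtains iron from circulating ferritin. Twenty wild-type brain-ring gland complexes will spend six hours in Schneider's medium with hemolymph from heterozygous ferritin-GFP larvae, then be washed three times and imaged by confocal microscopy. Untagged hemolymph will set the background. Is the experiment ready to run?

The question concerns a cargo, but the label is on its carrier. When each carrier holds a great deal, a useful delivery may bring too few labels to see, and a surface label may itself hinder entry.

Ferritin holds up to 4,500 iron atoms, and these donors' cages probably bear only a few GFPs, roughly a thousandth of tagged transferrin's label per iron atom. Whether through dilution or obstruction, ferritin-GFP can be undetectable in glands that apparently use ferritin iron. The plan could therefore dismiss a real source.

Measure rescue instead. Use glands with AGBE knocked down, which are iron-starved but traffic vesicles normally. Culture them for 24–48 hours with hemolymph from iron-fed or iron-chelated donors. Arriving iron should lower their red heme-precursor fluorescence and Alas transcript relative to medium alone. Credit ferritin only if rescue requires iron-fed donors, survives a validated transferrin-1 knockdown in those donors, and is not reproduced by ferric ammonium citrate.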